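How much of what I detect have I made myself? I've been reading that proteins spanning a membrane many times can clump when warmed in harsh detergent. On a blot, the clump forms a tidy band, easily mistaken for a natural, sugar-bearing form.

Likewise, hydrogenating a naltrindole derivative in hydrochloric acid, just to turn its nitro group into an amine, can also attach chlorine. The mechanism is unknown, but the pattern matches: a routine step does a second, unrequested job.

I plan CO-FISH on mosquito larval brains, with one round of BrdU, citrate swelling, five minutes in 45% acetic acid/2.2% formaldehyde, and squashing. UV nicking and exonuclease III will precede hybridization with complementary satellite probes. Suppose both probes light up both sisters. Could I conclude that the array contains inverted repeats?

I'm assuming that a harsh step merely preserves my sample, when it could also create the thing I detect. My hot detergent would be the acid, and my false band would be DNA made single-stranded without BrdU. I might report inversions that aren't there.

So, not yet. In fly testes, even brief fixation in 45% acid can give BrdU-independent signal, probably through breaks that admit the exonuclease to either strand. In mosquitoes that's only a suspicion. I'll start with 13% acetic acid/4% formaldehyde for 4–5 minutes and process unlabeled brains alongside. If those give signal, I'll test lower acid concentrations, looking for a blank control with readable spreads.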